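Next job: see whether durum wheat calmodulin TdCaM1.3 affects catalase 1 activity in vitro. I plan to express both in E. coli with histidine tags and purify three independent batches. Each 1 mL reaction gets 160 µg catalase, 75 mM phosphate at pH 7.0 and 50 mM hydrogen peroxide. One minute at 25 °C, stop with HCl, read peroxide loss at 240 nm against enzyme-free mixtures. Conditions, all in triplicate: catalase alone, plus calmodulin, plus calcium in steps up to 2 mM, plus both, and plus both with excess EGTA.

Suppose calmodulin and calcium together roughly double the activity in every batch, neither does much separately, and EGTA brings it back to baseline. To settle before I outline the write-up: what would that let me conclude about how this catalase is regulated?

I first ask what distinguishes the doubled reaction from its comparators, besides calcium-loaded calmodulin. The histidine tag comes along, and it could bind metals or carry over nickel, which EGTA would also remove. But the same tag and contaminants are present with calmodulin alone, which does little. To create this result, the tag would need a calcium-dependent action of its own. Histidine tags bind calcium poorly, while calmodulin's EF hands bind it well, so a tag might shift the size of the effect but is unlikely to generate it.

Next I wonder whether the optical background cancels. Protein absorbs at 240 nm, and 2 mM calcium in 75 mM phosphate can precipitate. However, added protein or turbidity would look like less peroxide consumed, acid dissolves calcium phosphate, and the single-addition conditions would expose either offset. Neither readily explains a doubling that needs both components. Phosphate does limit free calcium, so I would report added concentrations without deriving a calcium affinity.

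I would conclude that TdCaM1.3 stimulates recombinant catalase 1 about twofold in vitro in a calcium-dependent manner, with the EGTA result supporting the requirement for free calcium. The likeliest mechanism is that calcium-loaded calmodulin binds the catalase. I would present that as the model, since activity alone does not establish the binding site or distinguish faster turnover from stabilisation of active enzyme. Regulation in wheat itself remains a reasonable hypothesis for follow-up.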